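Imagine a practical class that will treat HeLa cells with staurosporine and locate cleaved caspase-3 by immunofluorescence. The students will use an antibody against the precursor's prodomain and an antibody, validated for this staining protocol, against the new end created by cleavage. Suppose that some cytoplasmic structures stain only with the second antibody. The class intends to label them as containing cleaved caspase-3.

**1. When can a difference between two antibodies mislead about cleavage?**

It can mislead when cleavage is inferred from a total-protein signal combined with an absent precursor signal. In MDA-MB-231 cells, for example, a total-TRAP antiserum stains vesicles that an antiserum to the precursor's loop misses, even without cleaved TRAP detectable by blot. An inference of that kind needs control cells containing precursor and no detectable cleaved form.

**2. Does the class's label rest on that inference?**

No. Their validated antibody recognizes an end that exists only after cleavage, so its signal is direct evidence of the cleaved protein. Whatever the reason for the absent prodomain staining, the identification stands, and they need no special precursor-only comparison of the two antibodies.

**3. How should the students proceed?**

They should follow the validated protocol, include the usual untreated and secondary-only samples, and image everything at the same settings. They should then score structures that stain above background with the cleavage-specific antibody and label them as containing cleaved caspase-3.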